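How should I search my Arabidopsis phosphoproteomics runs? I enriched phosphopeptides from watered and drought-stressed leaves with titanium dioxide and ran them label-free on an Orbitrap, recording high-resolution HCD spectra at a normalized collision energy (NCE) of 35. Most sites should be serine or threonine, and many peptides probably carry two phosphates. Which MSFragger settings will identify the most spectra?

Best answer: Collisions that energetic knock most phosphates off, so your spectra mainly show fragments without them. Delete phosphate from the variable modifications, switch on labile mode, and enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. The summed offsets cover your multiply phosphorylated peptides. Enable delta mass localization with a −18.01056 fragment remainder. Keeping variable phosphate too feels safer, but adds candidates with little supporting evidence. Expect roughly 15% more matches from offsets alone than from that combination, which only draws level near NCE 25.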